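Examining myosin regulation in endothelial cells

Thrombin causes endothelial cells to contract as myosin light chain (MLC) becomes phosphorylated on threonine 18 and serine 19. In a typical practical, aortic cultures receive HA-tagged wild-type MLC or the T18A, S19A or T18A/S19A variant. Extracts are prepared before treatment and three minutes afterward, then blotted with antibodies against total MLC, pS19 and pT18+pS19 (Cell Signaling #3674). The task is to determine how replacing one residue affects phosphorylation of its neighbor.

An antibody's name is an incomplete guide to its behavior on mutants. Although losing either site might be expected to eliminate #3674 binding, blotted S19A is recognized when T18 alone is phosphorylated. Wild type and S19A therefore yield bands, while T18A and T18A/S19A do not. The pS19 antibody detects wild type and T18A.

Conventional electrophoresis merges the phosphorylation states, so resolve them on a 10% gel supplemented with 30 μM Phos-tag and 60 μM MnCl2. Equilibrate it in transfer buffer for 30 minutes with 2 mM EDTA and 15 minutes without, then blot. Each added phosphate slows migration. Probe parallel membranes and verify that reactive S19A migrates with mono-phosphorylated HA-tagged wild type. Include a vector control to identify endogenous MLC, and express each form as its share of the construct's total-MLC signal.

Specificity must be demonstrated anew for every variant and technique. This same antibody recognizes only di-phosphorylated MLC in native extracts and barely labels S19A cells under the microscope. Its behavior is documented in porcine aortic endothelium, and other stimuli may produce little or no S19A band.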